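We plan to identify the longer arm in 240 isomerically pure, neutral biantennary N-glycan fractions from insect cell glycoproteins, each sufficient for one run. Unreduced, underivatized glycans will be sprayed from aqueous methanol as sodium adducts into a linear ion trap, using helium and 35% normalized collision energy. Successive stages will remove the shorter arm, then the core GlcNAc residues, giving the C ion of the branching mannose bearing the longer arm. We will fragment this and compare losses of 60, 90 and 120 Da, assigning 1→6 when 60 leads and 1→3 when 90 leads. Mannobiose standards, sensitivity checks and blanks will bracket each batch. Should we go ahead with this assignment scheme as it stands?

The scheme requires a C ion made in the trap to fragment like a free mannobiose. In sodiated sugars, cross-ring cleavage proceeds mainly by opening of the reducing hemiacetal followed by retro-aldol reactions, so the linkage at that residue determines the losses. A 6-linked residue loses 60, with some 90 and 120, whereas a 3-linked residue favors 90 among these three. A C ion has the required hemiacetal, and Y-type removal of the shorter arm restores a hydroxyl at its attachment site. The dehydrated B- and Z-type products are 18 Da lighter and are excluded on isolation.

The samples also differ from the standards in carrying extra residues. These lack a free reducing end, so they should contribute little to the diagnostic losses. They can alter sodium binding and divert signal into glycosidic cleavage, but that should affect yields without changing which retro-aldol routes the linkage allows. Residue migration is chiefly a problem of protonated ions, and core fucose leaves with the core GlcNAc.

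A subtler concern is that the step intended to remove a short mannose arm could instead remove a terminal mannose from the longer arm. Even a pure fraction would then yield a mixture of isomeric C ions. In the unwanted ion, however, the branching mannose remains substituted at both positions 3 and 6. The 3-substituent blocks the usual route to loss of 60, and the relevant three- and four-carbon pieces carry an arm with them, moving those losses to other masses. This isomer therefore mainly dilutes the signal and is unlikely to reverse the ranking.

Finally, signal falls at every stage, which matters with only one run per fraction, but the bracketing sensitivity checks and blanks already address weak response and carryover. Resonant excitation also leaves product ions largely unexcited, limiting secondary conversion of the 60 loss into the 120 loss.

The risk of systematic misassignment is low, and the scheme can go ahead as it stands.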